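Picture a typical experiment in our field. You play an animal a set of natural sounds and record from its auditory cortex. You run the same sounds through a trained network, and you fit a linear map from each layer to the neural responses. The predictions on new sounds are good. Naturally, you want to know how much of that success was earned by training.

A rushed answer can give training credit for damage you did yourself. You shuffle the weights, watch the score drop, and call the drop learning. It feels fair, because the histogram of weights hasn't changed. But a network normally starts out with small, full-rank matrices that let most of the stimulus through. Trained weights are typically bigger, and once they are jumbled, information can be lost, probably through saturation.

So the first step matters most. Build the network anew with its default initialization. Bring over no trained weights and no normalization statistics, leave the fixed preprocessing alone, and repeat for several seeds.

Second, skip the network and predict the neurons straight from its input, with the same regression and the same lags.

Third, find a strong spectrogram baseline. Try at least a cochleagram and a log-mel spectrogram, and choose on validation data. Uncompressed amplitudes are too easy to beat.

Fourth, look at the ordering. Your early untrained layers should land near the regression on their own input. If they're far beneath it, distrust the control and hunt for saturated or silent units. They needn't reach the best spectrogram if you fed them waveforms or an inferior spectrogram.

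Fifth, report trained minus re-initialized, with that baseline next to it. Expect a much smaller difference for spectrogram networks than for waveform networks, which probably get credit for learning their own frequency analysis.

Sixth, if you've already shuffled, break your gap into trained minus re-initialized, plus re-initialized minus shuffled. The first piece is what training added. The second comes from your choice of control.

Now, direct evidence on that second piece is thin. It depends on the sounds, and it may depend on activation functions and normalization, so measure it yourself. If the controls tie, your conclusion holds either way. And shuffling still has a use when you're asking whether the trained weight distribution alone is enough for prediction.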